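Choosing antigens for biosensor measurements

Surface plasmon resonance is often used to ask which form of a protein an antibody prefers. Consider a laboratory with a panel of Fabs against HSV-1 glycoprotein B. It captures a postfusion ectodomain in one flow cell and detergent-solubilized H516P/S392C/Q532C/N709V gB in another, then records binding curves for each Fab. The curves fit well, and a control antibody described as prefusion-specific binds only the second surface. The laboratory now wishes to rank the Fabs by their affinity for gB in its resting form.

Use full-length S392C/A527C gB, without any proline substitution, as the resting-state antigen, and run wild type beside it. The four-mutation protein represents a different conformation, the open or primed trimer.

The reason lies in the central helices. They are straight in closed prefusion gB, kink on priming, and are straight again after fusion. A helix-breaking proline probably raises the energy of both end states, leaving the protein in the middle. A Fab that requires a sealed apex could therefore rank poorly on the existing surface. The control antibody gives no warning if closed and primed trimers share its epitope.

To prepare the antigens, place residues 31–904 after a signal peptide and an N-terminal affinity tag. Express them in human suspension cells, extract in DDM/CHS at pH 8, and keep detergent in the running buffer. Do not trim the protein for easier handling. Its membrane-proximal region holds the fusion loops, while a tethering helix near residues 90–105 braces adjacent protomers. Intact wild type is about four-fifths closed without further help.

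A biosensor cannot sort molecules, which makes the disulfide valuable. Residues 392 and 527 are neighbors in the closed state but separate as domain II slides down, so joining them yields a uniformly closed population. Residue 532 lies in the direction of that slide and is no substitute.

Before measuring affinities, examine both preparations by cryo-EM. Subclassify the prefusion-like particles in three dimensions and count each state. Straight, packed helices and a sealed apex identify closed gB, while kinked tips, a cracked apex and blurred tethers identify primed gB. Compare the mutant with wild type, ideally a virion-derived structure. Then repeat the binding series, relying on wild type for epitopes near the distorted 392 loop.

Evidence for these populations is limited, and counts can overlook aggregated postfusion protein, so check for aggregates too. The resulting ranking does not establish which state makes a better vaccine antigen.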